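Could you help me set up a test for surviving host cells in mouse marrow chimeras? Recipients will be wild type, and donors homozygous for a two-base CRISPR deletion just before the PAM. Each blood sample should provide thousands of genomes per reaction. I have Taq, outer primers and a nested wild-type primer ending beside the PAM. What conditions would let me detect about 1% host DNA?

With thousands of genomes per tube, the usual fear of missing a 1% minority by chance doesn't apply. Think instead about the majority, which you need to silence with a very small alteration. Such alterations tend to lower activity without ending it, and abundance or a sensitive response can make the residue matter. Cells with crippled ORAI calcium channels, for instance, can show no measurable calcium entry yet keep generating calcium pulses, probably sustained by a slight remaining inflow.

Your equivalent is occasional extension on donor DNA, which would outnumber host DNA a hundredfold. At the standard 1.5 mM MgCl₂, Taq can amplify small-deletion alleles, so complete replacement could look like host survival.

Use DNA from an untransplanted donor as your true negative, and test both temperature and magnesium against wild type. A hotter anneal can be enough in ordinary mix at 16–30 cycles, but reports from different labs conflict, so run your own gradient. Alongside it, supplement magnesium-free buffer with 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM MgCl₂, using 200 µM dNTPs and 40–45 cycles. Work just above where wild type drops out, probably at 0.8–1.0 mM. Detecting about 1% is feasible there, but confirm in triplicate that a 1:100 host-to-donor mixture gives a band while pure donor gives none.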